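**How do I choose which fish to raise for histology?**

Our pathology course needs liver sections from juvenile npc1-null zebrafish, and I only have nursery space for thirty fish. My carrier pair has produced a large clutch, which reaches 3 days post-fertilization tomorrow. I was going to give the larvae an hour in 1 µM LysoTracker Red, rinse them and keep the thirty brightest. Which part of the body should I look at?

Look at the olfactory placodes, just ahead of the eyes, but first let the rinsed larvae swim in dye-free water for two hours in darkness at 28.5°C. Every genotype takes up the stain, and mutants start with such a small lead that you would waste tank space on siblings. Sibling placodes fade during the wait, whereas mutant ones stay lit. Stain some wild types too, and choose your thirty once those have faded. This has not been widely tested, so confirm a few spare bright and dim larvae by PCR.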